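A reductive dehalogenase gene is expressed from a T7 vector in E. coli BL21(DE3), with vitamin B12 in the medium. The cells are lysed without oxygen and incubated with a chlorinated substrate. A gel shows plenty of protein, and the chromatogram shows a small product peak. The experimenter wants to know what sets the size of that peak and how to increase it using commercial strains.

A working enzyme needs correct folding, one cobalamin and two [4Fe-4S] clusters. Approximately, then:

product per cell = enzyme per cell × fraction fully assembled × turnover rate × time.

A gel reports only the first factor. T7 expression can make that large while the second stays tiny. Slower synthesis may let assembly keep pace, and better cobalamin import should fill more sites. The procedure follows from this.

1. Start with a trc promoter in DH5α. Even with native B12 uptake alone, this can substantially outperform BL21(DE3).
2. Add the uptake genes btuCEDFB on high-copy pRSFDuet. Although DH5α lacks the T7 polymerase this plasmid nominally needs, cobalt loading and activity can roughly double. Background transcription is a possible but unverified explanation.
3. Grow aerobically in rich medium, adding 1 µM hydroxocobalamin at OD600 0.4–0.6. At 0.8–1.0, chill, purge with nitrogen, add iron and cysteine, and induce with 1 mM IPTG overnight at 15 °C. Stay anoxic thereafter.
4. Measure the left side of the equation directly, as product per amount of cells, using titanium(III) citrate and methyl viologen. Compare hosts with identical plasmids, and the helper with its empty vector. Use a known enzyme before screening others, since poor assembly can hide real substrates.
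5. Purify each enzyme and calculate occupancy = moles of cobalt ÷ moles of enzyme. Full loading means one cobalt, eight irons and eight acid-labile sulfides, and enzymes differ widely in how close they come.
6. Divide specific activity by occupancy to estimate the activity of cobalamin-loaded enzyme. If this is constant across conditions, loading probably explains the differences in specific activity.

Evidence for the host preference is narrow, and the promoter's own contribution is unknown, so step 4 matters. If you can obtain a strain engineered for iron-sulfur assembly, try it first.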